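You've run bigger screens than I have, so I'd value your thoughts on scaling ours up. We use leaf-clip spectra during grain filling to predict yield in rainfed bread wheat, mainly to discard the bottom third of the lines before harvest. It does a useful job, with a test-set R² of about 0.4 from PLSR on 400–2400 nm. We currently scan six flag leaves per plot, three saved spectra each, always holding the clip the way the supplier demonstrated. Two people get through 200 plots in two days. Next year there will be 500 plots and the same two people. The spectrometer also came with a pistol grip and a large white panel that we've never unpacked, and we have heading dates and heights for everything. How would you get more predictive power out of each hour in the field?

Unpack the pistol grip and try canopy spectra. They capture biomass, cover and senescence that flag leaves miss, so they often predict rainfed yield better, and at about 30 seconds a plot you could cover 500 in two middays.

1. First, add heading date and height to your existing model, and test them alone to see what the spectra contribute. Check that you aren't simply discarding late lines.
2. Refit last year's data with one spectrum from each of three leaves. Repeat spectra add little, and if accuracy holds, this is your cloudy-day fallback.
3. Measure canopies under clear sky within two hours of solar noon, pointing straight down from about a metre above the crop. Average about ten spectra along the inner rows, avoiding your shadow.
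4. Read the levelled white panel every ten minutes and whenever the light changes. Drop roughly 1350 to 1450 and 1800 to 1950 nm, where atmospheric water interferes.
5. Spend the saved time on a second visit, covering early and mid grain filling, and adjust for row and column trends.

Canopy spectra need their own calibration, so next year clip three leaves per plot as well to make your discards, and harvest a random set of rejects for training. If you've been scanning the upper leaf face, keep to it for those discards, but add the lower face in about 150 harvested plots and model each separately. The faces reflect differently, and the lower may predict yield better in durum, though that's uncertain for bread wheat. Compare the methods on held-out lines by how many top yielders each would wrongly discard, and drop the clip if the canopy wins.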